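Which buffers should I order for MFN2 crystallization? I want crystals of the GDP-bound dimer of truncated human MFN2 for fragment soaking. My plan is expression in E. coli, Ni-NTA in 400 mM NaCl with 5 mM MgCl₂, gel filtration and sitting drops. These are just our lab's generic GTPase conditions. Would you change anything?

Those conditions suit your target. In them, truncated human MFN2 holds on to nucleotide from E. coli and purifies mainly as a dimer. Its crystals contain GDP even when you put none in the drop.

That behavior causes trouble for people who need empty monomer, for example to measure nucleotide affinity, watch GTP trigger assembly or solve the empty structure. They have to use 1 M NaCl for lysis and the nickel column, dialyze overnight in 800 mM NaCl, and hold magnesium back until gel filtration.

You are asking for the GDP-bound dimer, though, and the generic preparation supplies it. Stripping would discard both the ligand and the assembly you want. Simply adding GDP afterward would not restore the dimer in solution, because stripped protein binds GDP and stays monomeric.

Order your usual reagents and keep the 400 mM NaCl and 5 mM MgCl₂. Collect the dimer peak from the sizing column, concentrate it, and set up your sitting drops.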